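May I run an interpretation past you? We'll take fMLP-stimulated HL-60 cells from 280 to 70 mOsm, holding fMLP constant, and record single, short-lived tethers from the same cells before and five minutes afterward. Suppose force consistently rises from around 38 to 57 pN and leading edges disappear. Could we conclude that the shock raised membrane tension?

Inferring a cell's state from its surroundings is risky when it can offset the change. That requires a challenge within its capacity. At 140 mOsm, these cells can maintain force and polarity, possibly through spare membrane or volume regulation.

You are going to 70 mOsm, where tension is expected to rise and polarity to fail. Results vary across labs and need a local check, but your paired measurements already supply it.

So yes, draw the usual conclusion. Use T = F²/(8π²B), assuming a constant bending rigidity B of 2.7 × 10⁻¹⁹ J, and report that apparent tension roughly doubled, increasing by about 85 µN/m.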